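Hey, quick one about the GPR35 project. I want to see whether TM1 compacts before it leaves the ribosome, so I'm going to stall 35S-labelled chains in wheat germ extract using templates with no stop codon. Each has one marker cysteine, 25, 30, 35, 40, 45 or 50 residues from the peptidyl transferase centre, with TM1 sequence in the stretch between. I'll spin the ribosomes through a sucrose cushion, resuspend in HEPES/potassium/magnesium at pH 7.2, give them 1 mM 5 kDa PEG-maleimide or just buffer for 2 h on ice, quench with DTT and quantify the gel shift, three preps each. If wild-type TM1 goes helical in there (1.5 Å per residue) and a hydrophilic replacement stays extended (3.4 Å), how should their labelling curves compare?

I'm picturing a tunnel roughly 100 Å long, with labelling rising as the cysteine approaches its mouth. At 3.4 Å per residue, the extended chain reaches about 85 Å at 25 residues, 102 Å at 30 and 119 Å at 35. Each helical residue removes 1.9 Å, so a roughly 20-residue helix costs 38 Å, equivalent to about 11 extra residues.

Could PEG-maleimide reach inside and make a compact chain look extended? It would have to penetrate tens of ångströms to erase that difference. A 5 kDa PEG coil is roughly 40 to 50 Å across, against a tunnel mostly 10 to 20 Å wide, so I expect some labelling in the vestibule but little deeper in, even over two hours on ice. That softens both curves without removing their separation, and the 25-residue constructs will show how well buried sites are protected.

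So I expect the wild-type curve to shift to longer lengths. Both should label poorly at 25. The hydrophilic replacement should rise around 30 and approach its plateau by 35, while wild type stays low through about 35, rises around 40 to 45 and catches up near 50. The clearest gap should be at 35 to 40, with a smaller shift if only part of TM1 compacts.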